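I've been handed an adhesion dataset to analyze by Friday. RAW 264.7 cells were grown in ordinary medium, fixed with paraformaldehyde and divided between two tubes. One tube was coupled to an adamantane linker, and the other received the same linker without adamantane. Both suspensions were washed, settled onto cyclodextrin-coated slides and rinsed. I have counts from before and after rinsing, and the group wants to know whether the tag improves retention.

Could the tag have changed the cells' behavior? That happens when living RAW 264.7 cells are fed Ac4ManNAda: they become activated, gain CD11b and F-actin, and stick better even without cyclodextrin. I would then need free-tag and sugar-only cultures. These cells, however, were fixed before they met adamantane, so they could not respond to it. The straightforward comparison answers the question. I'll divide each slide's final count by its starting count, subtract the linker-only mean from the tagged mean, and report that difference with its uncertainty.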